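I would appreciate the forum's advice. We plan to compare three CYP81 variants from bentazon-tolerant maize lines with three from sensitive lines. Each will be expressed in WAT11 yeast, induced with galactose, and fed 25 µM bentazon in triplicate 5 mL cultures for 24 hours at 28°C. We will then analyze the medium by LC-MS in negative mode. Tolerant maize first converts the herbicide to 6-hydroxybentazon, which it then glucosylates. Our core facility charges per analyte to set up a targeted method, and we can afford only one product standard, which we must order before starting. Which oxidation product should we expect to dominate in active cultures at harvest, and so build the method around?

Your natural candidate is 6-hydroxybentazon, so the issue is whether a day in yeast would leave something different from the first product in maize.

Could the enzymes attack another position? Bentazon can also be hydroxylated at carbon 8, but the site is set mainly by the enzyme's active site. WAT11 supplies a plant reductase, which should affect rate far more than position. A variant could differ, but your tolerant lines point to carbon 6.

Could the product be conjugated? Maize uses its own glucosyltransferases, which you are not transferring, and yeast is not expected to substitute efficiently. Trapping in cells is also unlikely to hide this small molecule, given 24 hours and a medium volume far larger than the cell volume.

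Could it be oxidized further? Without glucosylation the phenol stays exposed, so some loss is a risk. However, remaining bentazon will compete for the enzyme, yeast medium is acidic enough to slow phenol autoxidation, and nothing you describe points to a second product taking over.

Would weak activity be visible? Assuming only 1% conversion, you would have 25 µM × 0.01 = 0.25 µM, and 0.25 µmol/L × 256 g/mol = 64 µg/L. Several times less should still be measurable by targeted LC-MS, so you do not need high conversion or recovery.

Order 6-hydroxybentazon and build the method around its deprotonated ion at m/z 255. I am fairly confident that it will be the dominant oxidation product, in unconjugated form, in your active cultures.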